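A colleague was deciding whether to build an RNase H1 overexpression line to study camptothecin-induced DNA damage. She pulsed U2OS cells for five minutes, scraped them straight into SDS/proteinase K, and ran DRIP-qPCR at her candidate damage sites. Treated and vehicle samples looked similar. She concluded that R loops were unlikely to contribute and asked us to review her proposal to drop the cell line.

Immediate lysis is customary, but here it can erase the increase she was looking for. SDS converts trapped topoisomerase I into permanent nicks, which probably let nearby hybrids unwind during extraction. Vehicle samples are largely spared. She should repeat the pulse, rinse with PBS, and give both groups 15 minutes in drug-free medium at 37°C to reseal their DNA before lysis. Because that interval has limited support, she should include immediately lysed dishes for comparison. Her present data do not justify abandoning the line.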